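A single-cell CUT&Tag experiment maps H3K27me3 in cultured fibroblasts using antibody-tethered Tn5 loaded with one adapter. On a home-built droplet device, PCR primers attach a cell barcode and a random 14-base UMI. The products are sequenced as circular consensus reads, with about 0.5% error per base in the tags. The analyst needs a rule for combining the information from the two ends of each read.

Treat closely matching end UMIs as two readings of one tag, keep those reads, and let the copies correct each other. The rule follows from how the strands probably form.

With one adapter, every strand has that adapter near its 5′ end and its reverse complement at the 3′ end. The two can pair, leaving the 5′ barcode and UMI as an overhang. An untagged 3′ end then extends across the overhang, copying the tag without duplicating the insert. Different UMIs require a second primer to tag the other end.

If a fraction f of dual-barcode reads is self-copied, then for UMI length L and error rate e,

P(exact match) ≈ f(1−e)^(2L) + (1−f)4^(−L).

Assuming independence sets f to zero and predicts almost no matches. Instead, expect f to be a majority, though it needs measuring on this device. Here the second term is negligible, so f is approximately the exact-match fraction divided by 0.87.

To recover copies containing errors, orient both tags alike, reconcile cell barcodes, and accept UMI edit distances that within-cell shuffling rarely produces. Retain unmatched and single-barcode reads without mutual UMI correction, and deduplicate everything by cell and insertion coordinates.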